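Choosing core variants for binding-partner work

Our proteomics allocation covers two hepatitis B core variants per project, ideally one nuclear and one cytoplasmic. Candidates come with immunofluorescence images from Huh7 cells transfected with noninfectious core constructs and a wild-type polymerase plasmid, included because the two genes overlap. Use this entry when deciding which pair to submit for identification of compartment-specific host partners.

1. Look up the plasmid masses before ranking the images. Polymerase supplied separately tends to hold core outside the nucleus, so the most cytoplasmic-looking candidate could be a masked nuclear variant.

2. Repeat transfections in which polymerase reached one-fifth of the core plasmid mass. Use 200 ng with 1,600 ng core throughout, since reliable localization matters more here than maximal complementation. The cutoff is approximate and has no published dose-response curve behind it.

3. Include wells with empty vector replacing polymerase. Even a low dose may reduce nuclear signal, and the cytoplasmic candidate must stay cytoplasmic without it.

4. Image wild type at several doses and times, then compare candidates under identical conditions with one antibody. Wild type can be nuclear before much protein has built up.

5. Blot for core, because a poorly expressed variant may look nuclear simply through low abundance.

6. Submit variants whose direction of change holds with and without polymerase, after checking by fractionation. Otherwise, the allocation may be spent comparing two proteins that really localize alike.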